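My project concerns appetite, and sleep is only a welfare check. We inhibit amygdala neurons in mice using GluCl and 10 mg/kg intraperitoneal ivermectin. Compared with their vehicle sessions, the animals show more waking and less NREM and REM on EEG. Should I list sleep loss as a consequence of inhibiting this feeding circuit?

Such recordings arise from circuit inhibition plus ivermectin's action elsewhere, and 10 mg/kg alone can produce your entire pattern. Report that resemblance without attributing anything to the circuit.

Repeat vehicle and ivermectin in two-subunit mice and β-only surgical controls, which lack functional channels, then subtract the controls' drug-minus-vehicle change from the other group's. Start at 5 mg/kg, because 2.5 mg/kg may be ineffective. This narrow range is not well established, so first verify that control sleep stays steady, with tight confidence intervals, and that your amygdala cells are silenced.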